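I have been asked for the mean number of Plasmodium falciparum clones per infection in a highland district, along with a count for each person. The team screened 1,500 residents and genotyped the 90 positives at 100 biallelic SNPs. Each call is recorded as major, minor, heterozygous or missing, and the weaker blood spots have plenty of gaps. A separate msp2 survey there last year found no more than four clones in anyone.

Most people would run THE REAL McCOIL's categorical method with maxCOI around 20, trusting homozygous samples to come out as one. Most will, but at low transmission a sample without a single heterozygous call can occasionally land near the cap, especially if it has many missing or minor-allele calls. Just two single clones scored as 16 would add a third of a clone to my mean.

My most important decision is therefore the cap. I will set maxCOI to 4, following the msp2 survey, and start M0 at 2. If we add districts, each will get its own cap by that same rule.

Next I will confirm that every locus has the default minimum of 20 typed samples. My sample size is the 90 genotyped infections, however many residents were screened.

I will then tabulate missing, heterozygous and homozygous minor-allele fractions for each sample. For an estimate of m unrelated clones, expected heterozygosity is the average of 1 − p^m − (1 − p)^m over called loci, where p is the allele frequency. At p = 0.5, even two clones should make half the calls heterozygous, so a high count with almost none is suspect.

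Finally, I will rerun with caps of 8 and 20 and different starting values, comparing every individual, including those first called single-clone. Jumps in homozygous samples indicate artifacts. If samples at four have heterozygosity supporting more, I will raise the cap. Had I lacked local typing, I would report results under several caps.

Those reruns matter because the evidence comes from simulations that knew the true maximum, and the cause remains unsettled. Poorly fitted allele frequencies and poor convergence are both possible.

I would not carry this tight cap into a high-transmission area. There I would consider varcoding, dividing distinct non-upsA DBLα types by the single-clone control yield of about 45, and expect it to undercount.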